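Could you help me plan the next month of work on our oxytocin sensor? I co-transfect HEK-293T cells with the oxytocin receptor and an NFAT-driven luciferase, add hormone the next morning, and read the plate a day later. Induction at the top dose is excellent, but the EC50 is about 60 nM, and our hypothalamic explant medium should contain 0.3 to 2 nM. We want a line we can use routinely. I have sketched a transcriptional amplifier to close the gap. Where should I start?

Most people would titrate the plasmids and then build the amplifier. However, co-transfection can overestimate EC50, sometimes more than a hundredfold, probably because cells receive very unequal copy numbers. Titration moves the average and leaves that spread. Integrate the receptor and remeasure first.

1. Put the constitutively expressed receptor and the reporter in Sleeping Beauty transposons with different markers, and deliver them with transposase.
2. Select for about ten days, confirming that untransfected cells die.
3. Treat the uncloned pool with vehicle and 1 pM to 10 µM oxytocin, in triplicate, for about 24 hours. Include co-transfected and receptor-free cells under identical conditions.
4. Fit four-parameter logistic curves, confirm both plateaus, and compare log EC50 across independent runs.
5. Check that 0.3 to 2 nM gives graded signals above the vehicle mean plus three standard deviations.

Evidence for the shift is narrow, so only this comparison will tell you your gain. Screen a few dozen clones for your permanent line, and verify it with an antagonist, in explant medium and across passages. Build the amplifier only if stable cells still fall short.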